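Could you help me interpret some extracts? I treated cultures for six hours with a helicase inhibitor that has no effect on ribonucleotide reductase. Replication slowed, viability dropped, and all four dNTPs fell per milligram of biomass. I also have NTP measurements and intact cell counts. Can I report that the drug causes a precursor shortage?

Not yet. Continued synthesis with slower consumption should make dNTPs accumulate, although which ones rise varies. Dead cells can hide this by contributing biomass after losing their nucleotides.

First calculate summed NTPs per intact cell. If treatment leaves that unchanged, divide each treated dNTP/ΣNTP ratio by its untreated counterpart. Otherwise, compare dNTPs per intact cell, because rising NTPs would also imitate shortage. Suspect restricted supply if several dNTPs remain markedly low.

Evidence for accumulation is mixed, so check all four at the gentlest dose that slows replication.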